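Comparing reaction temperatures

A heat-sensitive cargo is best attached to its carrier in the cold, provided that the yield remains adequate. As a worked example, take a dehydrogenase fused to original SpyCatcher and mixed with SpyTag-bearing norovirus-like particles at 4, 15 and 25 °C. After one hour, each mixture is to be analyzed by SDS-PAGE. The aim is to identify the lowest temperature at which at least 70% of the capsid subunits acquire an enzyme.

Load each sample immediately after boiling it, on a gel prepared in advance. Efficiency is the conjugate signal divided by the summed signals of coupled and uncoupled capsid protein.

Timing matters because boiling in SDS does not stop this reaction for good. Practical experience, though not published measurement, shows that prolonged storage of the denatured mixture inflates apparent coupling. Late conjugate runs in the same position as the intended product, so an inadequate cold reaction could appear to meet the target.

A laboratory that needs to store samples must first check its conditions. Boil each partner separately in SDS buffer and combine them at normal gel concentrations, and boil a real reaction alongside. Run half of each immediately and half after the longest planned storage at the usual temperature. Accept storage only when the control has no conjugate and the two reaction aliquots agree.

In this example, all three reactions can finish together. Boil them, load them at once, and select the lowest temperature that reaches 70% on that gel.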